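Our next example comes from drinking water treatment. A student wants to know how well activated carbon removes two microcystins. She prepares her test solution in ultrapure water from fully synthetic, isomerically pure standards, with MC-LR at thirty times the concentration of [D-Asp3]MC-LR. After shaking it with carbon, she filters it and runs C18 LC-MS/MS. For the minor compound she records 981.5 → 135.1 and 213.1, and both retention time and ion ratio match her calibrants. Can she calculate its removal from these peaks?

She can. Think back to when these ions mislead us. Naturally produced MC-LR can carry isomers missing an Adda backbone methyl, which coelute with [D-Asp3]MC-LR and add to both signals. For such material we would quantify on 539.3 and qualify on 375.2. But look at what went into her flask. Both compounds were synthetic and isomerically pure, and adsorption will not create those isomers. So she calibrates on 135.1, confirms with 213.1, and calculates the fraction removed as one minus the treated concentration divided by that of a carbon-free control.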